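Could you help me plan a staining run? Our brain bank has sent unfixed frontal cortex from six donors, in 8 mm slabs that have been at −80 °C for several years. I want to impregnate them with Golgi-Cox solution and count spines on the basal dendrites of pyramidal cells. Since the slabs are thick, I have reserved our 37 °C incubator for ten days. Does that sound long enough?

Cancel the incubator and allow a month on ice. Warmth speeds diffusion, but it also makes thawed, unfixed brain digest itself. At 37 °C you risk losing most stainable neurons and nearly all spines, and even room temperature is costly.

1. Chill a solution of 1% each of mercuric chloride, potassium dichromate and potassium chromate, observing mercury and chromate precautions.
2. Soften the slabs only enough to trim them to 3 mm, and immerse them immediately.
3. Stand the sealed jars in ice water in the dark, replenishing the ice throughout. A 4 °C refrigerator is your fallback.
4. Replace the solution with chilled stock on days 1, 8, 15, 22 and 28.
5. Stop on day 30, give three days in 30% sucrose, and cut 100 µm cryosections.

Do not finish early because somata look plentiful, as spines fill later. Distal branches may stay incomplete, so count at matched distances near the soma. Cortex does stain cold, but the evidence for a gain comes mainly from cerebellum. Check yours against a warmer piece matched for donor, region and depth.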